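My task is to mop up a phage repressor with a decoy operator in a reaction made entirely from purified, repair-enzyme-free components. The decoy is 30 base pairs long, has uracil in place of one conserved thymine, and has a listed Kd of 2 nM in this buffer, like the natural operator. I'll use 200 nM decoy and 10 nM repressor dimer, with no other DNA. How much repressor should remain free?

Uracil excision is the first thing anyone would ask about, but there is no glycosylase here to do it.

More interesting is that a conserved group is missing while affinity is unchanged, which can mean that another interaction has taken over. A lipid anchor can similarly keep a badly assembling lamin protein at the nuclear rim, disguising its defect. My repressor might well grip the uracil DNA differently, and if I inferred that it normally ignores the methyl, I could be wrong.

But I'm only asking how much gets bound. That follows from the decoy's own Kd, which already includes any compensation. With about 190 nM decoy unoccupied, the free fraction is 2/(2 + 190). I expect roughly 1%, or 0.1 nM, to remain free, and I'll use the decoy as planned.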